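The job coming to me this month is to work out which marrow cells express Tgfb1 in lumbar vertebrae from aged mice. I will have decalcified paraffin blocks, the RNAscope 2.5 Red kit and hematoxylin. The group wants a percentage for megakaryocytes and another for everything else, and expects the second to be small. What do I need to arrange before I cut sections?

That second percentage is the vulnerable one, because it depends on how I decide that a small cell is negative. Brightfield would show me conspicuous megakaryocytes among apparently empty neighbors, and I would hand the group just what it expects. Yet the red precipitate also fluoresces, and in this preparation a TRITC/Cy3 filter brings out signal in most marrow cells. My first booking must be the widefield fluorescence microscope. The same slides will do, without restaining.

I cannot take every glowing speck for RNA, though. Some could be autofluorescence or stray deposit, so I need a matched dapB section from each block. I will cut another for a positive-control probe, since an empty cell tells me nothing unless the RNA has survived processing.

At the microscope, I will take a brightfield picture for morphology and then a fluorescence picture of the same field. I must choose the exposure for the faint dots. If that saturates the megakaryocytes, I will add a shorter one. The dapB sections get identical settings. Vertebrae will give me plenty of bone and red blood cells, both autofluorescent, so I will also look in green and distrust anything that appears there or forms a diffuse haze.

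For the numbers, overlaying the pictures seems a reasonable place to start. I will trace cells on the brightfield layer and count dots on the fluorescent one, initially using a threshold that lets through fewer than 1% of dapB cells. A cell goes down as not detected only when it misses that threshold and its block passes the positive control.

I also want signal strength in its own column, so that nobody reads "brightest" as "only." I will cut three sections per block and calculate both percentages from fluorescence, against dapB.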